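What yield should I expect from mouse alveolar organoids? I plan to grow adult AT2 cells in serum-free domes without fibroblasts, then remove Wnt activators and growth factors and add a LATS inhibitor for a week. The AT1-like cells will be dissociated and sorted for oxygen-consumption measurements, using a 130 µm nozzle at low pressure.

Best answer: Most people would worry about sorter shear, but your wide nozzle and low pressure already address that.

I would look upstream, where every available lever is set towards conversion. When the treatment that creates a product also burdens it, turning the treatment up can leave you with less. Microbiologists meet this when transferring editing plasmids by mating: too many donors kill recipients through repeated contact, so the edited share of survivors can look respectable while the total falls.

Your equivalent would be beautifully stained organoids that release few living cells. In adult human cultures, withdrawal plus LATS inhibition can cause compaction, vacuoles and damaging dissociation. The cause is unknown, so for mouse this is only a suspicion. If it holds, yield will disappoint, and low respiration from injury could pass for an AT1 trait.

Human organoids turn on AGER without withdrawal, so pilot the inhibitor in complete expansion medium beside your recipe, starting at 10 µM TRULI for seven days. Check the TrypLE digests every four minutes, allowing up to thirty. Compare live AGER-positive singlets per dome and responses to an uncoupler. If mouse follows human, complete medium should give growing, mixed cultures with mostly transitional AT1-like cells. Use it if it supplies more responsive cells.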